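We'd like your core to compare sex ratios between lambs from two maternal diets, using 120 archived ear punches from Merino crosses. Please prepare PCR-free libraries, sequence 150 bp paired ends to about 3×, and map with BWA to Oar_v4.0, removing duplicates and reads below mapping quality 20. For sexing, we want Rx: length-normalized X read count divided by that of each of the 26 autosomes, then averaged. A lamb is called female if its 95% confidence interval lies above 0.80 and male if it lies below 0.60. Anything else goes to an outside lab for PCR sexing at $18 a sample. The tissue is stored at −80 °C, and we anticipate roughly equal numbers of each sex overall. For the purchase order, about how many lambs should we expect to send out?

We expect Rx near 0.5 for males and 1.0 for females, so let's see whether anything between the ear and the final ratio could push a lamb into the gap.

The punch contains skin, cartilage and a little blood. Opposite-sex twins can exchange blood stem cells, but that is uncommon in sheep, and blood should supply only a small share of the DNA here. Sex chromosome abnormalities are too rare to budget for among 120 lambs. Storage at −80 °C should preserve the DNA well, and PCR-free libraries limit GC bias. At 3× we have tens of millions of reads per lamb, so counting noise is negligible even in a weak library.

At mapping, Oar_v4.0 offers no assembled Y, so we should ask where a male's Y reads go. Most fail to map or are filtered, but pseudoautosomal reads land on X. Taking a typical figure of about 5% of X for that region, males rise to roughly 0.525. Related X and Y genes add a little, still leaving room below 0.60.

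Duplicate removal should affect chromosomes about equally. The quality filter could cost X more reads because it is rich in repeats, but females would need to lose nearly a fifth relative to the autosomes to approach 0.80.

If a loss that large did occur, how many lambs would it affect? All 120 share one reference and one filter, and counting noise is tiny, so the females would move together. We are choosing between almost no referrals and about half the flock, and good sample quality cannot tell us which.

Settling it takes experimental measurements on Oar_v4.0, so far limited, because theory gives no size for the bias. On that assembly, females cluster around 0.74 and males around 0.42, even with good modern DNA. The cause has not been established. Males still fall below 0.60, but a typical female cannot have an interval above 0.80 when her estimate is already beneath it.

So the specified rule would send out about 60 lambs, and at $18 each the purchase order would be about $1,080. We should change the rule instead. Before shipping anything, we'll plot all the Rx values, where this problem shows up as a tight undetermined group with hardly any called females. We'll then place the cutoffs between the two clusters, starting with an interval wholly above 0.65 for females and wholly below 0.50 for males. Only the few lambs left unassigned should need PCR.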